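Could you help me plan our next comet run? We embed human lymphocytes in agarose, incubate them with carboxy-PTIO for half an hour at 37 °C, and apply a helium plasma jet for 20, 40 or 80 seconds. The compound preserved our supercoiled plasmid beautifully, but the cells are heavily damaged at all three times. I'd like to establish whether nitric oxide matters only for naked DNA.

Scores like these can arise during the incubation, before any plasma arrives. Carboxy-PTIO alone can give lymphocytes about 60% comet damage, which exposure leaves unchanged. Results elsewhere are mixed, with no harm apparent in some other cells and assays, so check yours.

Prepare unexposed scavenger slides under identical conditions, alongside vehicle, buffer and a positive control. If they exceed buffer beyond replicate variation, reduce the dose or incubation and reconfirm plasmid protection, or switch scavengers. Subtracting a high baseline would fake protection. Until that control is clean, nitric oxide's cellular role remains undetermined.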